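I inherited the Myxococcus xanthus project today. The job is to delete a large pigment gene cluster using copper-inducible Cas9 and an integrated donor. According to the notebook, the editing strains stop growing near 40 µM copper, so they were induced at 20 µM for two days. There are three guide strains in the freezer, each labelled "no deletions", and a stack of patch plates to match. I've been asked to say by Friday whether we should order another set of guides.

I'll pulse the existing strains first: grow without copper, wash, give 200 µM for four hours without donor selection, then plate in copper-free soft agar. The 40 µM limit describes continuous expression. My cells only need to survive one generation, and wild type tolerates about 500 µM. Those guides may simply have lacked Cas9. I'll screen about 300 colonies each to catch a 1% event, confirming by PCR and sequencing. Support for pulsing is slim, so I'll repeat the mild induction alongside. The order can wait until I've read those plates.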